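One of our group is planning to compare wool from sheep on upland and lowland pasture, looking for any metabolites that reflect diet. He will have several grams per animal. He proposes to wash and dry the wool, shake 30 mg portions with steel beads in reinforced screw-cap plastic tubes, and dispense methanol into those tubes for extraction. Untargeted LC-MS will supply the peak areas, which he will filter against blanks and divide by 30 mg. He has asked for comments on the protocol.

Review: I recommend one main change, which is to take the powder out of the milling tube and weigh it before it gets wet.

With hair milled this way, methanol extraction in the same tube increases contamination. The higher blanks can cause real, overlapping metabolites to be filtered away, which in this project could include dietary markers. The effect has not been established for wool specifically, but a transfer costs little and he has material to spare, so he should adopt it without a pilot.

The following version borrows workable settings from hair preparation.

1. He should clean the milling tubes with three rinses of 1 mL of methanol, wash the beads three times in water and three times in isopropanol, and dry everything.
2. The washed wool should be held under vacuum until its weight is steady. About five hours is a reasonable starting allowance, even if it already seems dry.
3. He should cut it into lengths near 1 cm and mill each portion, without liquid, with three beads for around 30 seconds.
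4. The powder then goes into a clean, tared Eppendorf tube, and its net weight is recorded. The beads and any clinging residue stay behind, with no scraping or rinsing to recover more.
5. Only now should he add 1 mL of methanol. An hour of sonication on ice is followed by centrifugation, drying of the supernatant, and redissolving in 100 µL of 1:1 acetonitrile and water.
6. Blanks should be milled with beads, mock-transferred and extracted alongside the wool, because the new tube may not eliminate the background. Three times the blank area is a serviceable threshold for keeping a feature.

The calculation must change as well. Dividing by 30 mg would count wool that never reached the solvent. He should divide each peak area by the weight recorded in step 4 and compare the pastures on that basis.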